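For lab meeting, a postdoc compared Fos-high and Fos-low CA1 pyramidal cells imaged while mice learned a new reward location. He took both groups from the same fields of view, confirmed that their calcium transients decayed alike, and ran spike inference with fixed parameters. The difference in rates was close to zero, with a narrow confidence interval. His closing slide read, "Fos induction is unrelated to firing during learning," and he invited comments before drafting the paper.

The slide goes beyond the data, because none of his precautions tests fluorescence per spike. That quantity is lower in Fos-induced CA1 pyramidal cells in slices, even though their decay times and intrinsic physiology look ordinary. Fixed parameters probably undercount their spikes, and a narrow interval can surround a biased estimate. His null actually hints at greater or differently patterned Fos-high firing.

For now, he should write: "Inferred rates did not differ. Since spikes evoke smaller calcium transients in Fos-induced cells ex vivo, these cells may have fired more." He should also plot transient rate, amplitude, duration and integral separately, because counting events overlooks longer transients.

The slice evidence is narrow and may not carry over to his mice. To check, he should image both cell types during current-clamp spikes and bursts of known count, using his own indicator and expression method. If responses are near linear, dividing the high-to-low ratio of integrated ΔF/F per second by the corresponding ratio per spike estimates relative firing. Finally, he should run those calibration traces through his pipeline at in vivo noise levels and compare the fraction of spikes recovered in each group.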